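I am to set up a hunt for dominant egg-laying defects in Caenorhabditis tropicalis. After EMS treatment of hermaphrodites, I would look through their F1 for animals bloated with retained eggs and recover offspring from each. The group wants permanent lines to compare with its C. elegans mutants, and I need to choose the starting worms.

Ordinarily I would grab young adults, but their mutant-looking offspring might give me no lines. In C. elegans selections for dominant unc-17 suppressors, most fertile F1 picks from treated adults do not transmit, whereas picks from treated L1 to L3 larvae almost always do. My species and phenotype are untested, but younger parents cost me little. I will hatch bleached eggs overnight in M9, feed the larvae to L2, and apply 0.05 M EMS for 4 hours. Each bloated F1 gets its own plate, and I will keep it only if the defect reappears in the F2.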